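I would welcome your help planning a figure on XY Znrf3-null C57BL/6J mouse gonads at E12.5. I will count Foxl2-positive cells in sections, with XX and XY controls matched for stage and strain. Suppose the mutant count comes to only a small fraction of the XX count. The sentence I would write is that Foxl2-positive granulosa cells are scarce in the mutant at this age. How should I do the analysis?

Use the ordinary Foxl2 count. Supporting-like cells expand and express more Foxl2 in this mutant, which matters when someone claims that granulosa cells are plentiful or needs their actual number. Your claim is scarcity. Those extra cells can only raise your count, so removing them would make Foxl2-positive granulosa cells scarcer still, and a Pax8 check is unnecessary.

Stain all genotypes together, sample comparable sections, apply one threshold, and calculate one value per embryo. If the mutant values are as low as you suppose, plot them as Foxl2-positive cells and write your sentence as planned.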